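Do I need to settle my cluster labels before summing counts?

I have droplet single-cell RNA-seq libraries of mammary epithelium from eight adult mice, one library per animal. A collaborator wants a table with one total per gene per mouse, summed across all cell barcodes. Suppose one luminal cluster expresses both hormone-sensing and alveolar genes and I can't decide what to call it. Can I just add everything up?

Your totals run across all cell barcodes within a mouse, so cluster labels never enter the calculation. Ordinary summing is fine.

A cluster like yours does need attention when someone wants to name it, count its cells or draw a trajectory through it. In adult mouse mammary epithelium, some clusters mixing those two programs carry signs of doublets, meaning two cells under one barcode, even after sorting and in greater numbers than loading predicts. For those purposes you would check for high counts, no markers of its own, concentrated doublet calls and a close match to the average of its parents.

For your table, it makes no difference whether a barcode holds one cell or two. Each library comes from a single animal, so the transcripts belong to that animal either way. Deleting the cluster would throw away RNA that you were asked to count.

Take each library's raw counts for its cell barcodes, mixed cluster included, sum them gene by gene, and send your collaborator the eight columns.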